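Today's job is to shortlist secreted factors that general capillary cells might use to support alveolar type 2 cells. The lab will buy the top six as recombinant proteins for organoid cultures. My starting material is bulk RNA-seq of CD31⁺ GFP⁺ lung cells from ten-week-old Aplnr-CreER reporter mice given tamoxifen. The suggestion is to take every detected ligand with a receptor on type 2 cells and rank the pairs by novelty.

A quick shortlist could credit capillaries with a ligand made by veins or arteries, and the organoids might respond without ever revealing the mistake. Aplnr-CreER mainly marks gCap cells, but I should expect around one labeled cell in twenty-five to sit in arteries and veins, even big ones. That is a tissue estimate that may overlook tiny vessels, and nobody has measured the purity of our tubes. Checking Gpihbp1 would settle nothing, because labeled venules share it.

The source of each ligand is our whole claim, so I need another sort before we order anything. I will split the CD31⁺ GFP⁺ population into a CD157⁻ Kit-high fraction and the remainder, saving some of the parent. Both antibodies are only candidates, so I will place the boundaries with fluorescence-minus-one controls and look for loss of Slc6a2, Amigo2 and Gja5, none of which I sorted on.

Then I can measure the ligands. Those that persist stay on my shortlist, while those that fall with the vessel markers become doubtful. Until then, my spreadsheet will say "detected in gCap-enriched endothelium."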